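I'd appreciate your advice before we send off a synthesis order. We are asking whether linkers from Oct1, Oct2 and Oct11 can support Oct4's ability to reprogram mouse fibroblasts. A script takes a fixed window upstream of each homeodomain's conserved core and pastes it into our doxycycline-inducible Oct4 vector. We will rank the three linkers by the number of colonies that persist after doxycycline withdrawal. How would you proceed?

Replace the fixed window with a separate endpoint for each donor, set just short of its basic cluster. A window assumes that all the clusters are the same size. Any donor with a longer one can contribute an extra positive residue next to Oct4's DNA-binding region, and could fall to the bottom of your ranking despite having a serviceable linker.

First, identify the full arginine and lysine tract in all four proteins by eye, regardless of database boundaries. Make the tracts flush at both ends by padding the shorter ones internally with gaps. Then have the script copy from after the last structurally shared position of the POU-specific domain up to, but excluding, the donor tract. Append Oct4 from the start of its own tract. Unequal product lengths are acceptable, but inspect both seams and reject any design that enlarges or trims that tract.

Order both alternatives wherever a boundary remains uncertain, and induce them to equal protein levels beside wild type. The effect is documented for only one paralog pair, so see whether your ranking holds under either boundary.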